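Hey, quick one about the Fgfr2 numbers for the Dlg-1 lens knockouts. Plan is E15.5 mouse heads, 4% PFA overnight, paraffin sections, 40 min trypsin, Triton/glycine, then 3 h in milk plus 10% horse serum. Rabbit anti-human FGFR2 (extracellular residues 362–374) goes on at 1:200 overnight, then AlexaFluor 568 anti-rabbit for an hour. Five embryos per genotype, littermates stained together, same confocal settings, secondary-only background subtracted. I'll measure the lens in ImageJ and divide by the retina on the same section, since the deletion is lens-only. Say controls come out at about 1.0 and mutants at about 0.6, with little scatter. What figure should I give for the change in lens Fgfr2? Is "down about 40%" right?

Dividing by retina cancels differences in section thickness, staining and illumination, provided the retina itself is unchanged. Lens and retina may differ in fixation and trypsin accessibility, but that factor also cancels when mutant is compared with control. A retinal response to an abnormal lens is possible, but explaining the whole result would require retinal signal to rise by about two-thirds. That is unlikely with a lens-only deletion, and the raw retinal intensities from co-stained littermates would reveal it.

Binding of the primary antibody to other proteins would not cancel, because secondary-only subtraction does not remove it. However, residues 362–374 lie in the membrane-proximal linker, which differs considerably among FGFRs, so substantial recognition of related receptors is unlikely. Any constant off-target signal would also make the decrease look smaller. If, for illustration, a fifth of the control signal were nonspecific, the true drop would be 50%. Creating a false decrease would require a major off-target protein that itself falls in mutants, and nothing here points to one.

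The calculation is therefore (1.0 − 0.6)/1.0, and "down about 40%" is a fair summary. Report it as "lens Fgfr2 immunofluorescence, normalised to retina on the same section, was about 40% lower in mutants than in littermate controls at E15.5 (five embryos per genotype)."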